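Two tryptophans in the floppy tail of the protein TDP43 help it splice RNA. Replace all the aromatic residues in its disordered segments, and both droplet formation and splicing suffer, so droplets seem necessary. Yet replacing only the phenylalanines stops droplets and largely spares splicing. Broad edits can remove more than they aim at.

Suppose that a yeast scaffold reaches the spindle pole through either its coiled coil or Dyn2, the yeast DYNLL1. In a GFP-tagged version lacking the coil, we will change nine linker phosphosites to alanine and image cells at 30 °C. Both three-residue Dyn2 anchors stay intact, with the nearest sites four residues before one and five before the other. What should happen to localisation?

Here too, one sweep alters residues that may have second jobs, and any damage will be blamed on the intended change.

| Part | TDP43 | Scaffold |
|---|---|---|
| Target | Droplets | Phosphorylation |
| Bystanders | Tryptophans | Sites beside anchors |
| Extra loss | Splicing support | Possibly Dyn2 binding |

With no coil to compensate, localisation may fall even if phosphorylation is irrelevant. In yeast this is only a suspicion. Mammalian DYNLL1, however, holds about eight residues, and replacing a serine five before one anchor in its partner 53BP1 weakens binding, probably directly. This adds to the effect of mutating the second motif.

Choose the smaller edit by position. Protect each anchor, at least five upstream residues and a short downstream margin, and mutate only sites outside these footprints. Test the two nearby sites separately, singly and combined, comparing Dyn2 binding and localisation with the coil-free parent and an anchor-disabled control.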